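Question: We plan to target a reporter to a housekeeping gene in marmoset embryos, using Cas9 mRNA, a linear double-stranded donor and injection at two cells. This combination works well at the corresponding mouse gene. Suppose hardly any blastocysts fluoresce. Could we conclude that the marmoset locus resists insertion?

Best answer: That inference assumes that the protocol's timing suits both species equally. When a developmental window is borrowed, a low yield may simply mean that the new organism is receptive at another time. Here, a badly chosen stage and a stubborn locus would look identical, and you might abandon a usable target.

The mouse 2-cell advantage fails in at least one primate. Cynomolgus zygotes give the most knock-ins, 2-cell embryos far fewer, and 4-cell embryos the fewest, despite being nearer genome activation. The evidence is thin and the cause unknown, so marmosets need their own check.

Before judging the locus, divide each collection between 2-cell injection and zygote injection at two pronuclei. Better zygote yields would implicate timing. To push those yields higher, test transient knockdown of the competing repair factor POLQ, adding 100 ng/µl CasRx mRNA and three or four guides at 50 ng/µl each.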